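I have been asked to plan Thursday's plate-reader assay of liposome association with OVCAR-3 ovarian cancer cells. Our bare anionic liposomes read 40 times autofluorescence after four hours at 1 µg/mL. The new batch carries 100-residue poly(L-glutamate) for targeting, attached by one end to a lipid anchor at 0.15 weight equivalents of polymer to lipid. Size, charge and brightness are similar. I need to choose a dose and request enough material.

The fluorescence comes from particles bound to cells or taken inside, and bare liposomes already do both. My batch is grafted near maximum loading, where the chains probably form a brush that hinders contact. Despite the matching charge, I should expect relative association, r, near 0.1.

With bare signal S and autofluorescence A, I predict A + r(S − A), or about five times background. Recovering the signal takes roughly 1/r times the dose, so I will request tenfold more lipid, plus pilot material.

That estimate rests on one ovarian line, and recovery by dosing is an extrapolation. Nor does every graft shield, since anchored hyaluronan can raise uptake in CD44-rich liver cancer cells. I need my own r.

I will run bare particles at 1 µg/mL beside grafted ones at 1, 3, 10 and 20 µg/mL. After subtracting autofluorescence and correcting for brightness, I will divide grafted by bare signal per dose in the linear range, interpolate a dose, and check viability and wash background. If the signal plateaus too low, I will try adsorbing the polymer over poly(L-arginine), which can raise association about tenfold.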